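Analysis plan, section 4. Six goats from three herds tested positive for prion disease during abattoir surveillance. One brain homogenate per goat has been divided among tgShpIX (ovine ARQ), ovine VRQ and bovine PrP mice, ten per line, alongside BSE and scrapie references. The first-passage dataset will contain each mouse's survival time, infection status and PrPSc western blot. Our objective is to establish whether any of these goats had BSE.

Band size reflects the recipient as well as the isolate. BSE can yield scrapie-like 21K in a minority of tgShpIX mice, while scrapie often yields 19K in bovine PrP mice. We will therefore classify isolates by relative transmission together with individual blots.

After removing negative mice lost before day 100, we will calculate each line's efficiency as the proportion positive multiplied by a survival score. Mean survival of positives scores 1.00 (under 200 days), 0.83 (200–299), 0.67 (300–399), 0.50 (400–499), 0.33 (500–599) or 0.17 (longer). **An isolate will be flagged as BSE-like if VRQ efficiency falls below both ARQ and bovine efficiency.**

We will tabulate 19K, 21K and mixed brains against references in that same line, since lines sharing a PrP sequence can differ. Predominantly diglycosylated PrPSc in bovine PrP mice will support BSE.

Exclusion requires that both profile and blots indicate scrapie. Disagreement or universally poor transmission will be reported as inconclusive. The criterion has limited validation, none for mixed infections, so we will confirm that it separates our references.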